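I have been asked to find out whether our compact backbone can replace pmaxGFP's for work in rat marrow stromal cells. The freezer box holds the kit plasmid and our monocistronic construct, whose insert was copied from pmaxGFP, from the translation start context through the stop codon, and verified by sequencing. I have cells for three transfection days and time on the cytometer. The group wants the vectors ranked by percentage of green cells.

My first question is whether these plasmids make the same fluorescent protein. A kit comparison can mislead when they do not, even with a relative as close as TurboGFP. A dimmer reporter leaves more expressing cells within autofluorescence, making its vector seem less efficient. In that case I would have to put one reporter into both backbones.

Here, the insert came from pmaxGFP itself, including its translation start context, and sequencing confirms it. Both messages are monocistronic. The reporters already match, so I can compare the two tubes directly without any cloning.

1. I will measure both DNA concentrations and use equimolar amounts. The mass of our plasmid will equal the control's mass multiplied by our plasmid's length divided by the control's length.
2. I will split one batch of stromal cells among our construct, pmaxGFP and a nonfluorescent plasmid, keeping the protocol and harvest time the same.
3. I will gate live single cells, set the green threshold with the nonfluorescent sample, and record percent positive and intensity at fixed instrument settings.
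4. I will repeat this on all three days, since passage, density and reagent can move results about twofold.
5. I will divide our vector's value by the control's within each day, for both readouts, and report those ratios with their spread.
6. I will inspect the histograms for positives merging into the negative peak, which would make the percentage sensitive to expression strength.

Ratios consistently near one will support adopting our backbone. If ours consistently trails, I will accept that as a real vector difference and look at the promoter and intron first. I would only call it a delivery difference after measuring uptake, for example by plasmid qPCR on isolated nuclei. For the requested ranking, the ordinary side-by-side experiment is enough.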